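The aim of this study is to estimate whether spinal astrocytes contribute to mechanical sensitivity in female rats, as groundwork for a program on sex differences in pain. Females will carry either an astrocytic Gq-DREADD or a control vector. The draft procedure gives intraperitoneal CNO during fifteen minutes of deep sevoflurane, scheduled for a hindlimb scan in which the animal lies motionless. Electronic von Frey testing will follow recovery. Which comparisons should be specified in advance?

The natural first analysis would compare the two vector groups after recovery and treat anesthesia as controlled because both received it. A null from that comparison would be ambiguous. In male rats, CNO produces mechanical hypersensitivity when given awake, but not when given to untouched animals under brief, deep isoflurane, despite full recovery before testing. The loss might stem from absent touch and movement during activation, or from the anesthetic acting directly on the signaling.

Sevoflurane could have a different effect, and females cannot be assumed to follow males, particularly as the synaptic weakening that astrocyte activation causes in males is absent in female spinal slices. We will therefore separate sex from dosing state before starting the main study.

1. A small pilot will cross vector with dosing state. DREADD and control-vector females will be randomized to receive CNO at 3 mg/kg intraperitoneally, either awake and freely moving or under the exact scanning protocol. Awake males of both vector groups will provide a positive control.

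2. A blinded tester will measure mechanical thresholds at baseline and about 1.5 and 4.5 hours after dosing. Heat will not be a primary outcome, since it is unaffected even in males dosed awake.

3. For each rat, we will subtract baseline from each later threshold. Within each dosing state, the activation effect will be the mean DREADD change minus the mean control-vector change.

4. We will estimate the difference between the awake and anesthetized activation effects, with a confidence interval and the rat as the experimental unit.

5. An effect confined to awake females will rule out dosing during the scan. If males respond and neither female group does, we will investigate a sex difference using awake dosing. If males also fail to respond, we will check expression and drug delivery.

The main study will add tests at about 24 and 48 hours. It will use awake dosing, with the scan on a separate day, unless the pilot shows that hypersensitivity persists through the sevoflurane protocol.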